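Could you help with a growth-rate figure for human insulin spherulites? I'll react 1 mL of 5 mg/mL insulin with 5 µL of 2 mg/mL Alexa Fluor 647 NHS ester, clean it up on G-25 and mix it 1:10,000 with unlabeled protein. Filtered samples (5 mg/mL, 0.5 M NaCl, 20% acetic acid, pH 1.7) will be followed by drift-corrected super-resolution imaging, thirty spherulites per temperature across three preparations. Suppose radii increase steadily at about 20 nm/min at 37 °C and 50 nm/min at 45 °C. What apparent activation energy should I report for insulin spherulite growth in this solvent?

Steadily increasing radii give you a well-defined growth velocity at each temperature, so you can use the two slopes directly in the Arrhenius relation, provided they represent the unlabeled protein.

A bulky, charged dye could in principle slow the addition of insulin to a growing fibril, so it is worth checking how much is present. You are reacting roughly 8 nmol of dye with 860 nmol of insulin, which labels at most about 1% of the molecules. After the 1:10,000 mixing, around one molecule in a million carries dye. That is far too few to set the speed of the growth front, and the fraction is the same at both temperatures. The steady slopes also indicate that monomer depletion is not appreciably slowing growth during the measurement.

With T₁ = 310.15 K and T₂ = 318.15 K:

Ea = R ln(v₂/v₁) / (1/T₁ − 1/T₂)

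The rate ratio is 50/20 = 2.5, whose natural logarithm is 0.916, and the difference in reciprocal temperature is 8.11 × 10⁻⁵ K⁻¹. Therefore:

Ea = 8.314 J mol⁻¹ K⁻¹ × 0.916 / (8.11 × 10⁻⁵ K⁻¹) ≈ 94 kJ/mol

For the error bar, calculate Ea separately for each of your three preparations and use their spread, since spherulites from one preparation are not independent replicates. As a rough guide, a 10% error in the rate ratio shifts the result by 10 kJ/mol, so two significant figures are enough. Describe it as a two-temperature estimate for radial growth, with "apparent" covering the combined conformational and attachment steps.

Report an apparent activation energy of about 94 kJ/mol (22 kcal/mol) for spherulite growth between 37 and 45 °C in this solvent.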